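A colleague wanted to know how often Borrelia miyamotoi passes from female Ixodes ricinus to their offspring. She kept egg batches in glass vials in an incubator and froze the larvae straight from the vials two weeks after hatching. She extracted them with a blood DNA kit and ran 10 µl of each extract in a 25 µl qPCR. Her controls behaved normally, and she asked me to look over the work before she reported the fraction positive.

I asked where the ticks had been. Extracts of ticks removed from hosts, even flat ones, can completely block a qPCR target despite kit purification. Those call for about 2 µl per reaction, validated by counting spike failures per target across dozens of extracts. Her larvae went from vial to freezer without ever attaching, so that concern does not apply, and 10 µl helps catch light infections. I told her to report the fraction as planned. Findings on inhibition differ between labs, and she can check her own chemistry by spiking a few negatives.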